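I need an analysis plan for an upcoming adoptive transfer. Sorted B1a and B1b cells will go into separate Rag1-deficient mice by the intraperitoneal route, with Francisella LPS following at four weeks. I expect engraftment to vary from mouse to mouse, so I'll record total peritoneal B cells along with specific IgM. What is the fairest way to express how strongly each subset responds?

Most people would divide each titer by the total B cell count and compare the group means. That treats all the B cells in a mouse as the type injected. In this design, however, B1a recipients can carry both subsets and make about as much specific IgM as B1b recipients, which remain mostly B1b. A single denominator cannot separate the two contributions. The mixing is not seen consistently across labs, so measure it in your cohort.

Add CD43, CD23, IgM, IgD and CD5 to your CD19 stain, with an isotype control for CD5, and leave some recipients unimmunized. For every mouse, calculate B1a and B1b numbers as live lavage cells × the subset's fraction of live cells.

Unchanged phenotypes allow a straightforward group comparison. With mixed recipients, treat any relation between IgM and subset numbers as descriptive, since current CD5 expression does not establish lineage. Present the responses according to the cells injected, and try a congenically marked B1b spike in the next B1a graft to test for outgrowth.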